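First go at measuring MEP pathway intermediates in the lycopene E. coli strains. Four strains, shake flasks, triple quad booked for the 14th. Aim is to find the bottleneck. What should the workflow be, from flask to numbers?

I'd use fast filtration, cold extraction and negative-mode HILIC-MS/MS. Order standards now for DXP, MEP, CDP-ME, MEcPP, HMBPP and IPP/DMAPP, and try to test one extract before the 14th.

Grow four flasks per strain in defined medium, plus the parent. Sample during exponential production and again a few hours later. Filter about 2 mL at OD600 1 to 2 onto nylon and, without washing, immediately immerse in 1.5 mL of 40:40:20 acetonitrile, methanol and water at minus 20 °C. Pools turn over in seconds, so practise first. Include carbon-13 cell extract as internal standard if available. After 20 minutes, spin and store at minus 80 °C. Keep the filtrate, because MEcPP is exported, and measure lycopene from a parallel pellet in acetone at 474 nm.

Use a zwitterionic polymer column with 20 mM ammonium carbonate, running from 80 to 20% acetonitrile. Tune transitions on standards (most give the m/z 79 fragment) and report IPP/DMAPP together. Tributylamine ion pairing also works, but needs a dedicated instrument. Randomise injections, with blanks and pooled QCs.

Calibrate from about 10 nM to 10 µM, using standard addition if you lack labels, and normalise to biomass. Look for accumulation followed by depletion: high MEcPP suggests IspG, high HMBPP suggests IspH, and uniformly low pools suggest Dxs or precursor supply. Confirm by raising that enzyme's expression and remeasuring lycopene.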